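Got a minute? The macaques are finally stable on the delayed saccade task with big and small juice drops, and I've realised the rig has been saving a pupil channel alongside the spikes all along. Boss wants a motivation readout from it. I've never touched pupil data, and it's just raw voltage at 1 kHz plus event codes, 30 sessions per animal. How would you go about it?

I'd compare pupil size on big and small reward trials during the delay, while the monkey is still fixating. That assumes reward size is cued or predictable from the block. If it isn't, look at how the previous reward affects the next trial's fixation period. Voltage is fine, since you only need relative changes.

Start by plotting one session's raw trace with eye position and events. Check for clipping, and confirm the polarity by finding the constriction after a bright stimulus. Blinks usually appear as sharp excursions to the rail. Remove them with about 100 ms either side, interpolate gaps under 300 to 500 ms, low-pass at around 5 Hz with a zero-phase filter, and downsample to 100 Hz. Drop trials missing more than about a quarter of the window.

Z-score within each session using fixation samples, because camera position and gain change daily. Align to the reward cue and subtract the preceding 200 ms, keeping that baseline as a separate measure. With blocked rewards, the effect may sit in the baseline itself. Average from about 500 ms after the cue to the go signal, since the saccade changes apparent pupil size. Delays much under a second will leave you little signal.

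Your first figure should show both reward traces for each animal, alongside the big minus small difference for each session. Then fit a mixed model per monkey with reward, target location, baseline, gaze and trial number, letting the intercept and reward effect vary by session.

The main trap is the cue's appearance, because brightness and colour both drive the pupil. A difference in the initial constriction is a warning, and a few sessions with the cue meanings swapped will settle it.

Before calling it motivation, check that big rewards also bring fewer fixation breaks and faster saccades, and whether pupil predicts saccade speed within a reward size. If it only tracks drop size, call it reward-related arousal.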